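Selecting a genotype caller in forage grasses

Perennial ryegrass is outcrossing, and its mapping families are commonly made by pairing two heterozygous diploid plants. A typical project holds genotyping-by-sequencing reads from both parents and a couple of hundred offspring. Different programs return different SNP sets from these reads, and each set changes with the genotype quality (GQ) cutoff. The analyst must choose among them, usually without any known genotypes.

In an F1 family, the expected fraction of heterozygous offspring at a site with at most two alleles is 0, 0.5 or 1. The population therefore reveals each site's cross type, and hence which calls are impossible.

For sites called in at least about 80% of plants, calculate Ho (heterozygotes divided by called plants) and MAF (minor allele copies divided by twice the called plants).

| Ho | MAF | Cross | Errors |
|---|---|---|---|
| <0.2 | Any | AA×AA | All minor-allele carriers |
| 0.2–0.8 | ≤0.37 | AA×Aa | Minor homozygotes, inconsistent parents |
| 0.2–0.8 | >0.37 | Aa×Aa | Homozygous parents |
| >0.8 | Any | AA×aa | Homozygous offspring, heterozygous parents |

The first row matters most. A program that favours heterozygotes can produce over ten times more spurious SNPs than another, even at its strictest cutoff, yet perform equally well at shared segregating markers. How widely a gap of that size holds is uncertain, so score each program's complete output locally.

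Repeat over several cutoffs, keep the classes' errors separate, and compare programs at equal numbers of calls in the middle rows. False heterozygotes among offspring in those rows remain undetectable. For mapping, requiring Ho of about 0.4–0.6 and consistent parents removes most spurious sites.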